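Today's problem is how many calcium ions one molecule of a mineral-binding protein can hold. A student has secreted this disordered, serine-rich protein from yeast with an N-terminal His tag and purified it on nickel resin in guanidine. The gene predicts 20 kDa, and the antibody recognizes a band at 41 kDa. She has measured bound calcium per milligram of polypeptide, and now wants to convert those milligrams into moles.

Such bands arise as yeast adds O-linked mannose to exposed chains and its proteases cut them. The sugars can more than conceal the cutting, so a fragment may run high. It can even bind nickel without its tag, probably through native histidines, though that mechanism is unproven. Dividing by 20 kDa could therefore miscount her molecules. She should first compare anti-tag and anti-target blots, Edman-sequence the band, and check the far end using a C-terminally tagged version. Only with both ends established does she know what mass to divide by.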